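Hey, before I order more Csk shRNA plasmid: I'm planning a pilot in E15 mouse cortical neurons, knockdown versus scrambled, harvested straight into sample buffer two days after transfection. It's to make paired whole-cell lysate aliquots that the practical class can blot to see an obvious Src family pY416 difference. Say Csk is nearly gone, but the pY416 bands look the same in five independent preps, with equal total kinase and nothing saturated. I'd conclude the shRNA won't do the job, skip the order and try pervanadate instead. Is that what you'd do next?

The usual prediction is that losing Csk removes inhibitory tail phosphorylation, opens up Src family kinases and raises pY416. If your bands stayed flat, I would first ask whether a real increase was being hidden. Poor transfection is the obvious suspect in neurons, but nearly absent Csk in the whole lysate rules that out. Activated Src can be degraded, though equal total kinase argues against that explanation. Direct harvest into sample buffer leaves little opportunity for dephosphorylation or loss of an insoluble pool, and five unsaturated comparisons should reveal any large effect.

Could the knockdown work without moving that band? Quite plausibly. Neurons express the related kinase Chk, residual Csk may suffice, and phosphatases can keep activation loop phosphorylation low even when the tail is released. Signalling to substrates might therefore change while bulk pY416 barely does. That would matter if you were concluding that Csk doesn't regulate these kinases. Your students, however, need a visible difference in this particular band, and hidden activation wouldn't give them one.

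Then I would ask whether pervanadate could disappoint too. It preserves phosphorylation of the inhibitory tail as well, so it isn't a clean way to activate Src. But it also blocks the phosphatases that remove pY416, reaches essentially every cell and acts within minutes. I think a clear increase is likely, and it is a much easier way to make a large batch of matched lysates.

So yes, with that result I would skip the order and try freshly prepared pervanadate against vehicle, blotting one pair before aliquoting for the class.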